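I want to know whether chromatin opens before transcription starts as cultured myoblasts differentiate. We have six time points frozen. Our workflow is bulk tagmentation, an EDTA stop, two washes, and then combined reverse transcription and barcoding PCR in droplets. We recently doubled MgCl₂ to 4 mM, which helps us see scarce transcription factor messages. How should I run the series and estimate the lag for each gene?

Fix the droplet mix before thawing the series. Your magnesium increase tends to lower the share of ATAC reads in peaks, and that background can bury faint early opening and distort the lag. The suspected culprits are Tn5 and free adapters that outlast the stop and washes.

1. Stay at 4 mM for those scarce messages. Before encapsulation, supplement to final concentrations of 1 µM nonamplifiable double-stranded decoy, which mops up Tn5, and 0.5 µM 3′-blocked oligonucleotide that pairs with the adapter to curb priming.
2. Verify this on one spare preparation, using 2 mM, your present mix, and your mix with each additive and with the pair. At the same depth, the in-peak share should return to roughly its 2 mM value without sacrificing UMIs. Retitrate if barcoding weakens.
3. Run every time point with that chemistry.
4. Fit accessibility and expression over time, subtract their half-maximal rise times, and bootstrap over replicate cultures.

Filtering cross-modality reads cannot substitute for step 2, because this background is genomic DNA.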